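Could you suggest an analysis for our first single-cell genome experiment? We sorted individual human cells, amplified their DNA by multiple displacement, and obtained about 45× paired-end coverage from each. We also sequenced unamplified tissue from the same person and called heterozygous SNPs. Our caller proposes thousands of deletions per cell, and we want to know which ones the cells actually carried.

Many will be amplification chimeras, which tend to leave intact reads on the same haplotype. However, alignment errors give true deletions occasional intact-looking reads too, and forbidding these costs about three real events in ten.

1. Recount support using each breakpoint's clipped consensus. Include reads matching above 70% identity that are clipped within 3 bp or are unclipped but mismatch the reference.

2. At every linked SNP, allow one non-supporting read on the deleted haplotype and zero supporting reads on its partner. Require at least two supporting reads.

3. Remove events present in bulk or uncovered there, those with over 40% inverted pairs, and those whose internal SNPs average above 10% minor allele fraction.

4. Set each cell's cutoff, which keeps step 2's allowance safe. Compute T(c) as candidates with support c per position with c phaseable reads. Fit T(c) = k1 + k2·exp(−k3(c−2)) with nonnegative parameters. Take the lowest cutoff where the exponential's upper-tail sum is below a tenth of T's. Omit cells lacking a successful, decaying fit.

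5. Verify the allowance by comparing recovery of phaseable germline heterozygous deletions with zero and one contrary read permitted.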